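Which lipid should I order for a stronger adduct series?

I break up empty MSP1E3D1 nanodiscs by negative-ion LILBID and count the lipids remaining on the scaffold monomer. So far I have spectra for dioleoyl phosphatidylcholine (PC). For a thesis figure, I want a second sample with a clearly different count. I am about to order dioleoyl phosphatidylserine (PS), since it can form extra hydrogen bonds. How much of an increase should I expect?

Best answer: Expect essentially none. Although hydrogen bonds strengthen without water, dioleoyl PC, PS and phosphatidylglycerol (PG) leave nearly equal numbers on the scaffold. Its contacts are mainly with tails, which is a plausible but untested explanation.

Get your contrast by going downward. Dimyristoyl PG should give roughly half as many, and a smaller scaffold removes several more. Dimyristoyl PC stays high.

Evidence is limited to one instrument, so check with replicates at fixed laser energy. Subtract the bare scaffold's full width at half maximum from the lipid-bearing monomer's, in daltons, and divide by lipid mass.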